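An NMR spectroscopist mapping a sugar's contacts with a protein would ordinarily take no saturation-transfer signal to mean no contact. But the signal also requires a reasonably narrow spectral line. A central contact can broaden until it disappears, probably because the sugar exchanges between bound and free states.

Likewise, a toxicologist may see no rise in the injury marker KIM-1 downstream of a kidney chip whose cells are dying. Release takes both production and shedding, and some compounds possibly hinder the latter. In both fields, detection has a condition that the event itself does not.

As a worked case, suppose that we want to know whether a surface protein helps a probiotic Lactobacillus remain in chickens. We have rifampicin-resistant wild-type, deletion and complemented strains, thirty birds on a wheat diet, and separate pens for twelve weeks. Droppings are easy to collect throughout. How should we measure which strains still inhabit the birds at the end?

The handiest sample lies one step removed from the population of interest. Each intervening step is another way for something real to go unrecorded. Droppings correspond to the chip's outflow, and detectable excretion to the narrow line. Relying on them could make colonization seem briefer, the deletion more damaging and the repair less effective than they are.

In mice, enterobacteria can occupy the gut despite 7 to 12 weeks of negative feces, with a complemented strain matching the wild type internally. The cause is unknown, and for chickens this is a suspicion to test. Use droppings to follow shedding, but necropsy every bird at week 12, whatever its record. Weigh and selectively plate contents from the crop, upper small intestine, ileum, ceca and colon separately, calculating each sample's detection limit. Pair these with final droppings, confirm colonies where they disagree, and compare colonization and rescue within each segment.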